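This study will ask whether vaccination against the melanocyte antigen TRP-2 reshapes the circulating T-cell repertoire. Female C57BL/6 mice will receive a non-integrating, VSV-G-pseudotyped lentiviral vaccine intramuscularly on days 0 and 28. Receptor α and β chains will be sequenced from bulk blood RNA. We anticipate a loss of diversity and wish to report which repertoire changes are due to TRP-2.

We will sequence an empty-vector group, matched to the vaccine group for production, dose, route and schedule, and make it the reference for every claim about TRP-2. A first dose lowers blood diversity about tenfold whether or not the vector encodes an antigen, so comparison with baseline alone would assign TRP-2 a change that occurs without it.

1. Both groups will be bled before dosing and on days 12 and 40. Libraries will be made from equal amounts of RNA and downsampled to a common depth.

2. Diversity will be calculated as D = exp(−Σ p ln p), where p is each clonotype's frequency. Each mouse's log10(D_after/D_before) will be compared between groups. We expect values near −1 in both after priming, and will not read that as vaccine failure. Diversity on day 40 should be no lower than on day 12.

3. The frequencies of all clonotypes above 1% will be summed for each mouse. This is a primary endpoint, because it separates groups that diversity does not. We expect a roughly fourfold larger share with vaccine after priming, and will assess the difference against variation between mice.

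4. Usage of each β-chain V and J segment will be compared separately, with particular attention to J segments. We will look for biases that recur only among vaccinated mice. No conclusion will depend on overall usage clustering or α-chain segments.

5. Cells sorted with a peptide–MHC multimer for a known TRP-2 epitope will be sequenced to link biases to that epitope. Only some bulk biases are expected to reappear, and a difference in tissue, cell subset or animals could explain those that do not.

Spleen ELISPOT will serve as evidence that an antigen response exists. It cannot substitute for the sequenced control, since vector responses in that assay are weak despite the shared drop in blood. We will report as TRP-2 effects only the repertoire changes that exceed those with empty vector.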